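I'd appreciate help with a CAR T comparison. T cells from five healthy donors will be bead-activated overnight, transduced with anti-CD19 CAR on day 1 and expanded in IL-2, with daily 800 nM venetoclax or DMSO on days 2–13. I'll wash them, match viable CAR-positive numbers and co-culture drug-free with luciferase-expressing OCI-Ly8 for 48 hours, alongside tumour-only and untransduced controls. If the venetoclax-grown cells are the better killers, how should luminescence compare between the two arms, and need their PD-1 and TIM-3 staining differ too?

Your luciferase signal comes from living OCI-Ly8 cells, because light production needs both the enzyme and cellular ATP. Killed targets soon stop contributing, so the signal tracks the tumour remaining after 48 hours of growth and killing.

One possible distortion is venetoclax travelling with the T cells and acting on the lymphoma directly. It is lipophilic, so washing may leave some in the cells. However, thorough washes reduce dissolved drug by orders of magnitude, and the T cells occupy a tiny fraction of the well. As a rough estimate, any release would give low nanomolar concentrations or less, largely bound by serum protein. That would matter only with very sensitive targets. Growing some of your untransduced controls in venetoclax and washing them identically will show whether it contributes, while also revealing any increase in CAR-independent killing.

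The other consideration is assay range. If both products clear nearly all the targets, a real advantage will disappear at the luminescence floor. A short effector-to-target series, for example 1:1, 1:5 and 1:10, should include a ratio at which the DMSO arm leaves plenty of tumour.

If the venetoclax-grown cells are better killers, their wells should give lower luminescence than the DMSO wells, with both below the tumour-only and untransduced controls. Calculate the percentage reduction as 100 × (1 − sample/tumour-only) after background subtraction, and compare arms within each donor. PD-1 and TIM-3 need not differ. Both reflect recent activation as well as exhaustion, and killing can improve through better T cell survival, proliferation, granule content or a changed CD4/CD8 balance without either marker moving. Stain CAR-positive CD4 and CD8 cells separately before and after co-culture. Unchanged staining would not undermine the killing result, and lower staining alone would not establish that reduced exhaustion caused it.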